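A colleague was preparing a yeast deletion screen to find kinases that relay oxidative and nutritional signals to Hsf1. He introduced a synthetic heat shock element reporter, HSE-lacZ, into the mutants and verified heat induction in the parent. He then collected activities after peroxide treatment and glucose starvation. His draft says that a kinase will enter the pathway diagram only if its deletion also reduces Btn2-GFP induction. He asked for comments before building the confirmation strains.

The confirmation rule should change, because it could empty both branches of the diagram. A deletion can only remove a response that the reporter shows in wild type. Despite strong heat induction, HSE-lacZ may barely report starvation, so those kinases would be missed in the first round. Btn2-GFP and Hsp26-GFP may report starvation but hardly react to peroxide, so peroxide kinases found with lacZ would fail the second.

Support for this pattern is thin, and other groups' findings are mixed. He should establish what holds in his strains as follows.

1. Build both reporter types in every background, with BTN2 and HSP26 tagged at their own loci in separate strains. Normalize GFP immunoblots to actin and β-galactosidase activity to milligrams of protein.

2. Hold cultures at OD600 0.2-0.8, and verify each reporter in the parent with a 20-minute shift from 30°C to 42°C. This establishes heat responsiveness only.

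3. Before scoring mutants, try all three reporters against both stresses in the parent. Vary peroxide dose and time around 3 mM for 30 minutes. Follow 0.05% against 2% glucose for several hours, expecting a small rise. Transfer the mocks as well, since fresh medium changes responsiveness.

4. Tabulate treated signal divided by matched mock signal, and give each stress the reporters that respond reproducibly. This is the decisive step, and one responding type is enough. If none responds, write that activation was not detected.

5. Mutate the HSEs in each responding promoter to test Hsf1 dependence, particularly because native promoters also receive input from factors such as Msn2 and Yap1.

6. Score each deletion with the assigned reporter, and use a second stress to show that the reporter still functions. Heat will not always serve, since losing SIR2 can remove the lacZ heat response while sparing the peroxide response.

Only then should he decide which kinases belong in each branch.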